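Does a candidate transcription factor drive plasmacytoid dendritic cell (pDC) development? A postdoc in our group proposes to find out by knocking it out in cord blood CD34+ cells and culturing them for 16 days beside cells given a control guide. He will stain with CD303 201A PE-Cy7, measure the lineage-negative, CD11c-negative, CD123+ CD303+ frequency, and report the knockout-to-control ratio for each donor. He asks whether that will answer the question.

The ratio will be informative only if both frequencies count pDCs, and this gate takes in other cells too. Unless these cultures are thoroughly blocked, their CD123-intermediate cells show CD303 staining that is mainly nonspecific. A knockout that expands that population could conceal a real loss of pDCs, and one that shrinks it could mimic a loss. The control guide does not cancel an error that differs between arms, and a fluorescence-minus-one control misses it by omitting the antibody at fault.

He should settle the staining before calculating any ratio.

1. Split a control sample into no block, his customary block, human IgG alone, TruStain FcX alone, and IgG plus TruStain. Do the same with knockout cells if there are enough. Either reagent helps, but together they leave almost no false signal and preserve CD303 on CD123-high cells.

2. Make the combined block with 2.5 µL of each reagent in 50 µL altogether. Incubate for 15 minutes at room temperature and stain with the blockers still present. Titrate the IgG, because stocks are not alike.

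3. Compare CD303 between conditions within each CD123 population, looking for a loss confined to the intermediate cells.

4. If their signal holds, test IgG plus True-Stain Monocyte Blocker, and measure CLEC4C mRNA in sorted cells before crediting them with CD303.

5. If it drops selectively, start by defining pDCs as CD123-high cells with retained CD303. The accuracy of this rule has yet to be confirmed, and it excludes a few TLR9-responsive cells and likely precursors. Since a knockout might stall development, he should tabulate the intermediate population separately.

Once he sees the selective loss, he should apply the block that caused it to both arms, score the affected cells as CD303-negative, and only then calculate the knockout's effect.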